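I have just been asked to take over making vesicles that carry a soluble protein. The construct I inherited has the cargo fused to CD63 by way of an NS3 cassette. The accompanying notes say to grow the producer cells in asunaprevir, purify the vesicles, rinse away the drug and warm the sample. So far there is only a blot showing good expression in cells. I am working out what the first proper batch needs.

What catches my eye is that all the release is scheduled after isolation, when this cassette has effectively stopped cutting. I would get tethered cargo, even with 72 hours of warmth. I will skip asunaprevir instead, as the active protease seems slow enough for cargo to be loaded and still come free. I will collect at two days, keep everything cold, and blot beside a small drug-treated control, comparing free cargo per particle. The support is thin, just one cargo in one cell line, so I want to see that free band myself.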